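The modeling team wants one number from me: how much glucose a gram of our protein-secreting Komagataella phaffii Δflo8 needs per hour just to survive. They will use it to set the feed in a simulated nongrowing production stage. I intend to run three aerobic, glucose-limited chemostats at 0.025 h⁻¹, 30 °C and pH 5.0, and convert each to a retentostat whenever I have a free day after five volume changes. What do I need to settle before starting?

“Whenever I have a free day” has to go. If this strain spends 18 days in the chemostat rather than 12, its maintenance requirement in the retentostat comes out nearly twice as high, with poorer viability and biomass yield. An average over mixed waits would build my calendar into the model and overstate the maintenance glucose needed after a prompt switch.

Why should six days, only about five doublings, matter so much? The mechanism is unknown. My schedule does not depend on an explanation, because I already have a timing that works.

I will set each switch date before inoculation, allowing 12 days of chemostat. That gives 0.025 h⁻¹ × 288 h = 7.2 volume changes. I will confirm steady state, start retention on the booked day, and fit maintenance to the rise in viable biomass. A reactor that overruns will get its own analysis and stay out of the average.

The modelers will receive the mean and spread from the on-time runs, with the 12-day chemostat history stated beside the number.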